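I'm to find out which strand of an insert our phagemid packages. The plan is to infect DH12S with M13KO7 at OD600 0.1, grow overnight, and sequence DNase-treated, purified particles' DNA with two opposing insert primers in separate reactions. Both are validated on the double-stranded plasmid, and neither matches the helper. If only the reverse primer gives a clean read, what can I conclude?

Helper DNA in the prep won't mislead me, since neither primer can bind it.

I do notice that a sparse culture gets infected and is then left to multiply. Later generations can contribute less than their numbers suggest, perhaps through waning production. With this host and helper, infection at 0.1 can yield several-fold less than at 0.6, whatever the excess of phage, and dilution can leave nothing. Findings differ among labs, so I'd check that on a gel if quantity were my question.

But a shortage changes how much template I have, whereas the orientation of the f1 origin decides which strand is packaged. Both reactions use the same prep, so a clean read from either proves there was enough. I can conclude that the packaged strand is the one complementary to the reverse primer. I'll infect as planned, put equal template in both reactions, and record that strand.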